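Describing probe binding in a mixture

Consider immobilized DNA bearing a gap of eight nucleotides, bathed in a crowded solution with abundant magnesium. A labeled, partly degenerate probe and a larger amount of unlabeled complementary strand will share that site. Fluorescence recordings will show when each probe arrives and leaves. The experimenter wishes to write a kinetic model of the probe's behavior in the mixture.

A model in which competitor only occupies vacant sites may overstate how long probes stay. Under these conditions, excess matched competitor can shorten measured dwells markedly, even when no toehold is designed in. Since evidence is limited and findings vary among laboratories, each system needs checking.

Measure both dwell time and total binding, first without competitor and then with matched and mismatched competitors in turn, including the intended concentration. Less binding with unchanged dwells supports simple blocking over that range. When dwells shorten, build the model on those measured at the working concentration.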